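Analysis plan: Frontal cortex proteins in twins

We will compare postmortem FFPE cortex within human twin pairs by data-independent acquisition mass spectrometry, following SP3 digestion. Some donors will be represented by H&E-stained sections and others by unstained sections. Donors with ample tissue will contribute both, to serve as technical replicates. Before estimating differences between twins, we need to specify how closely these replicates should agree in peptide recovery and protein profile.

Conventional preparation, which reduces and alkylates the lysate before SP3, would make the replicates disagree. Stained sections would yield up to 80% less peptide, and profiles would cluster by stain, confounding the comparison between twins. Identification counts at equal peptide load would nevertheless look alike.

We will therefore bind SDS/Tris extracts to the beads in acetonitrile and wash them first. Reduction and alkylation will follow in digestion buffer, starting from 10 mM DTT for 45 minutes at 50 °C and then 20 mM iodoacetamide for 45 minutes at 22 °C, protected from light. Trypsin will be added last. With this order, we expect stained and unstained replicates to give similar yields and to cluster by donor.

Beforehand, spare matched lysates will be divided between both orders. For each order, we will calculate stained yield divided by unstained yield from equal tissue amounts. Low ratios in both will prompt a peptide standard spike to check for assay interference. A ratio near one with clean-up first will release the twin samples for processing in that order.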